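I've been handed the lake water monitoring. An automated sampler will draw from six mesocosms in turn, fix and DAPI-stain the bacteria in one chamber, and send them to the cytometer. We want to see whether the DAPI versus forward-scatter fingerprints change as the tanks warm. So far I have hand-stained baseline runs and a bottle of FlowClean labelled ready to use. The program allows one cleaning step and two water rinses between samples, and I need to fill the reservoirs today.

I shouldn't pour it in neat. That removes cells little better than water, and neat or 10% cleaner can distort fingerprints, probably because leftover protease and detergent attack the next sample. I could mistake that for warming.

I'll make 1% instead, 5 mL in 495 mL ultrapure water, wash the whole sample path after every measurement, and rinse twice. I should still expect roughly 1–4% carryover, so 0.1% is unrealistic. The evidence covers few species, so I'll run water blanks after lake samples and compare fingerprints with hand-stained aliquots.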